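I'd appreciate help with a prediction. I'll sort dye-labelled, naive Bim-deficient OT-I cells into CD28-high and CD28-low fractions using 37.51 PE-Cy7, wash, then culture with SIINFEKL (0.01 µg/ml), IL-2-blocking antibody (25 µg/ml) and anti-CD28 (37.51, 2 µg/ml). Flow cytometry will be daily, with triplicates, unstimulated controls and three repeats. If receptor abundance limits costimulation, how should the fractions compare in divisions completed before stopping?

The detail that stands out is that 37.51 is an agonist, so your sorting stain can engage CD28, and the high fraction will carry more of it into culture. For that to mislead you, it would have to supply a substantial signal beyond the one you intend to give.

Here you are adding the same clone at 2 µg/ml, or about 13 nM, which should occupy much of the available CD28 throughout the culture. As a rough estimate, even 100,000 cells carrying 10,000 antibodies each would bring in a billion molecules, against more than a trillion in a 200 µl well. The bound stain is also diluted by receptor turnover and division. Both fractions therefore have their receptors engaged by the same antibody, in proportion to how many they express, which is the very variable you want to test. The carryover should not change the comparison.

If receptor abundance is limiting, the CD28-high fraction should complete more divisions on average before returning to quiescence. Blocking IL-2 reduces the autocrine signal that could obscure this difference, and Bim deficiency keeps stopped cells alive to be counted. Expect overlapping dye profiles, with the high fraction settling at a greater dilution, probably by a modest margin, while unstimulated cells stay undivided. Compare the plateaus in mean division number across your three repeats, first dividing each generation's cell count by two raised to that generation number.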